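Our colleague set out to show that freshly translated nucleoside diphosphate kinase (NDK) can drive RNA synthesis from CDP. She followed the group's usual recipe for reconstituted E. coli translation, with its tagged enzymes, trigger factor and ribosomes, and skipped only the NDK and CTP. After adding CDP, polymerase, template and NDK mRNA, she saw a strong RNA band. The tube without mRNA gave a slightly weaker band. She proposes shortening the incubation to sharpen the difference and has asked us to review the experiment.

The control band suggests that the reagents already make CTP, and a shorter incubation would leave that source in place. At micromolar protein concentrations, one part per thousand of contaminating host NDK amounts to nanomolar enzyme.

Her most useful change is to abandon trigger factor. It is dispensable for translation and can stay rich in NDK activity after treatment that cleans other proteins, for reasons unknown. A product that needs it calls for a verified clean batch.

She should screen each stock before and after repurification. The assay combines the component at twice its usual concentration with 2.5 mM ADP, 1.25 mM CTP, 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. After two hours at 37°C, she should read ATP with a fluorometric kit. A parallel tube without CTP reveals myokinase activity.

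All other tagged proteins need two sequential affinity purifications, initially washed with high salt and nonionic detergent, with stringency guided by the screen.

For ribosomes, the base is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. She should dilute them twentyfold into base supplemented with 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol, centrifuge at 150,000 g for two hours at 4°C, and rinse and redissolve them in base with 30 mM KCl. A second identical wash follows, then three tenfold dilutions in the low-salt buffer, each reconcentrated on a 30 kDa filter.

She should assay the rebuilt mixture beside a blank and 1.6 and 16 nM NDK standards, then establish that RNA synthesis responds to the mRNA. Yield also needs checking. It may become too low for gel quantification, so some earlier mixture should be kept for expression tests.

Only one laboratory's experience underlies this procedure. It leaves open whether creatine kinase or myokinase needs removing, which she can decide by comparing background CTP formation with and without each.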